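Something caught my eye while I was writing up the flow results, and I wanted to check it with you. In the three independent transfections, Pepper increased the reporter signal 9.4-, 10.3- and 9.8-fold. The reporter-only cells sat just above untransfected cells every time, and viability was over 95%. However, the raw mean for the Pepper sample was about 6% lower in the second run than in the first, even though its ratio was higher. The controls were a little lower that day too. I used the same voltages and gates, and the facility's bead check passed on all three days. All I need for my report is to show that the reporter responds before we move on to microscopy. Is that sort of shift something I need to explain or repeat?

No, you don't need to explain or repeat it. A 6% difference in raw signal between independent transfections is ordinary variation, and 9.4-, 10.3- and 9.8-fold is very good agreement.

The higher ratio in the second run is just arithmetic. If the Pepper signal fell by 6% while the ratio rose from 9.4 to 10.3, the reporter-only value must have been about 14% lower. Because that control sits just above untransfected cells, this is a small absolute change, and it fits your observation that the controls were lower that day. Comparing each sample with its own same-day control was the right approach, and the bead checks and viability give no reason to look further.

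For the report, I'd include the following:

- Plot the three fold changes as individual points with their mean.
- Show one representative histogram overlay of untransfected, reporter-only and Pepper cells, so readers can see the low background.
- State the gating, that you used mean fluorescence, and whether you subtracted autofluorescence, since that affects the ratio when the control is so dim.

The text could be as simple as: "Pepper increased reporter fluorescence 9.8 ± 0.5-fold relative to reporter-only cells (mean ± SD, three independent transfections). Reporter-only fluorescence was slightly above that of untransfected cells, and viability exceeded 95% in all experiments."

Go ahead with the microscopy, starting from the same transfection conditions. Bring reporter-only and untransfected wells to the first session, set the exposure on the Pepper sample so that it doesn't saturate, and keep those settings for all three. Moderately bright cells will usually show localisation more clearly than the brightest ones.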